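A label inside a living cell is also a treatment, and controls that carry it are treated too.

In yeast, a tagged fragment is used to follow clumps of the prion protein Sup35. Adding it can erase the difference in clump size between a mutant and the wild type, possibly because it attracts the helper proteins that break clumps apart.

In mice, a slow calcium indicator is used to watch rarely firing neurons of the dentate gyrus. Strong expression makes these cells more excitable and can cause seizures weeks later. In both cases, the observer changes the very property under observation.

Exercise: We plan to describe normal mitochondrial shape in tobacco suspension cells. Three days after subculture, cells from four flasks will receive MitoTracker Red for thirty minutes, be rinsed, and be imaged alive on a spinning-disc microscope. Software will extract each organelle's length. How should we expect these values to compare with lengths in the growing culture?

Solution: No cell is measured without an added substance in the structure of interest, so any response to that substance will be recorded as normal. The dye corresponds to the fragment or indicator, and mitochondrial length to clump size or firing. Those cases share a pattern rather than a mechanism, and cannot predict a direction.

That clue comes from Arabidopsis, where limited evidence shows that MitoTracker Red can give larger, more elongated mitochondria than genetically encoded markers, for reasons still unproven. Suspect an overestimate in tobacco, even if all four flasks agree, and take the baseline from unstained cells stably expressing a mitochondrial fluorescent protein.

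To settle the suspicion, divide reporter cultures between dye and mock staining, matching solvent, incubation, rinsing and time under the coverslip. Measure both in the reporter channel with identical settings. Calculate percentage bias as 100 × (stained / mock − 1), with a confidence interval across cultures. If staining lengthens the organelles, this should be positive.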